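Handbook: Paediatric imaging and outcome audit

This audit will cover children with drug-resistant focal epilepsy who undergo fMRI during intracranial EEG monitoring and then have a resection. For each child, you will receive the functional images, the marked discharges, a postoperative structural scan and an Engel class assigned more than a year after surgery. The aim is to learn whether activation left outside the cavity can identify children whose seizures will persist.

1. Map positive responses for each discharge type at z > 3.1 and cluster P < 0.01. Save every surviving cluster, because the weaker ones affect the interpretation.

2. Grade confidence from z1 and z2, the peaks of the top two clusters. Medium requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. Retain medium or better. This may cost half the maps, but without it failure predictions are unreliable.

3. Align the postoperative scan so that you can see what was removed. Record full concordance when the top peak is in the cavity. Record partial concordance when it is outside, within 2 cm, and its cluster overlaps the cavity.

4. Divide maps with a spared top cluster into partial discordance, where another cluster was removed, and full discordance, where none was. This step matters most. In adults, full discordance warns of poor outcome, whereas partial discordance often ends well. Merging them makes around four in ten failure calls wrong.

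5. Apply Fisher's exact test to full concordance versus full discordance, with outcome split into Engel I–II and III–IV. List each partial category as indeterminate, since neither supports a prediction. Going by adults, about 40% of retained maps will be partial, and only about half of fully concordant maps will accompany a good outcome.

6. Tabulate outcomes for both discordant groups with resection size, entering each child once because one child can supply several maps. This check is needed because findings vary between labs, and the pattern is established only retrospectively in adults at 3 T. Consider merging the groups only if both consistently fare badly.

7. Withhold failure predictions if fully discordant children are too few or often do well, because the warning then lacks local support. Keep the categories out of family counselling until they are validated in children.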